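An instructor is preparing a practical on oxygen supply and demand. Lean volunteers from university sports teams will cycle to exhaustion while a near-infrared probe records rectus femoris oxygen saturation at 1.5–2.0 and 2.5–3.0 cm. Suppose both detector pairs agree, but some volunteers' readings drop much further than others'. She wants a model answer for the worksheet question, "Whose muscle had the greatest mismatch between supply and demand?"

Even among lean athletes, thicker fat over this muscle goes with smaller measured saturation drops.

1. Do matching pairs rule out an effect of fat? No. Both sample the fat layer, and readings with a common bias can match.

2. What should the class add? Students should measure every volunteer's probe-site fat with calipers and graph the drop, from easy pedalling to exhaustion, against it, ideally within one sex and fitness level.

3. What belongs in the model answer? If drops shrink as fat thickens, try comparing volunteers of similar thickness. Award marks for consulting that graph before ranking anyone's muscle.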